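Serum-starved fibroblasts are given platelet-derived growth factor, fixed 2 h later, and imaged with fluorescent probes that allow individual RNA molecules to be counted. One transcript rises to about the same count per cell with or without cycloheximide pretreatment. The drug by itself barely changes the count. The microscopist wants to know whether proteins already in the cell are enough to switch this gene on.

The usual reading is that equal counts mean an immediate early gene, but different histories can end at the same count.

RNA abundance R follows dR/dt = production − kR, where k is the decay constant. If full induction needs a new protein, cycloheximide initially lowers production. It also activates stress kinases and prevents synthesis of feedback repressors, so production may continue after uninhibited cells have slowed. A shortfall of half at 1 h can thus vanish by 2 h. Losing stimulus-induced feedback need not affect unstimulated cells, so the drug-only control can stay flat.

The informative comparison therefore comes early. Locate the first rise by fixing cells at 0.5, 1, 2 and 4 h. At onset and later, count untreated (U), stimulated (S), drug-only (C) and combined (B) cells.

Normal induction is S − U and surviving induction is B − U, giving inhibition = 1 − (B − U)/(S − U). Check whether using B − C as the numerator changes the call.

By convention, inhibition staying below 20% indicates immediate early, while 20–80% early indicates probable second phase despite recovery. The recovery mechanism is inferred, so plot your own curves.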